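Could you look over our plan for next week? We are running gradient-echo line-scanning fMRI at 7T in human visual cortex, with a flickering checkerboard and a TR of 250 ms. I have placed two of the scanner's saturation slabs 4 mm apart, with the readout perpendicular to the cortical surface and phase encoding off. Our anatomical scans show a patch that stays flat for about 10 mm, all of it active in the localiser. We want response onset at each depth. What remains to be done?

Measure the line first, because it could be several times wider than 4 mm. Thick vendor slabs have soft edges, and everything that survives beneath them enters your depth profile.

1. Turn phase encoding on, keep the functional timing, and acquire an unsaturated reference.
2. For slab thickness T and signed gap G, put the centres at ±(T + G)/2. Begin at +4 or +5 mm.
3. Step G down, continuing into overlap only while enough centre signal remains. Some systems give roughly 7–9 mm at +4 mm, whereas others need overlap to get there.
4. At each setting, average about ten cross-line profiles. Record full width at half maximum (FWHM), retained centre signal, and the fractions of signal outside the FWHM and outside your intended 4 mm.
5. Keep the narrowest setting with adequate temporal SNR, and report its measured width.

Expect about 6–9 mm, which your patch accommodates. Forcing 4 mm would saturate much of the line itself, so that width calls for custom thin, sharp inner bands plus thick outer ones. Recheck width, centring and residual fat every session.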